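Read hastily, fewer colonies from a xylitol-treated dental biofilm would simply mean more dead bacteria. But the treatment can toughen the film, probably through a protein that ties cells to the matrix, so clumps survive sonication. Each clump should give just one colony, exaggerating the killing.

My other reading was on RNA-loaded magnetic beads, which can clump within minutes in stirred water, probably linked by their RNA. A separator catches each clump as one large, easy particle, and looks better than it is. In both cases, the number of objects stops tracking the amount of material.

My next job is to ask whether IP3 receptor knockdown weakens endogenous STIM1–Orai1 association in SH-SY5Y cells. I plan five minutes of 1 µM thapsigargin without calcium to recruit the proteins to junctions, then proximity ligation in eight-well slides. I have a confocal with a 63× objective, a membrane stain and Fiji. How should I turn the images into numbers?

I too will have units packed together, and a group is liable to pass for one. A spot is my colony or bead clump, and amplification products are my cells or beads. If they merge, which is untested, counting could miss the normal response and leave the knockdown nothing to reduce. I would wrongly call the receptor irrelevant. Nor can I sonicate my way out, since the gathering is what I'm studying.

Some labs get more spots after depletion, and others mainly bigger ones, for reasons unknown. So I'll first compare count, area and integrated intensity in stimulated and resting control cells. I'll keep amplification times identical, set one threshold from single-antibody controls, and run Analyze Particles without watershed or circularity filters. Mean spot area will be each cell's positive area divided by its count. Whichever measure separates the controls most reproducibly becomes my readout before I open the knockdown images.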